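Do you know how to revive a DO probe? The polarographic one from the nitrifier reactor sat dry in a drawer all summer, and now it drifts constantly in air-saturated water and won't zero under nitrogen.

Usually, yes. The electrolyte has almost certainly dried out, so it needs a clean, fresh electrolyte, a new membrane and a full polarization.

Remove the membrane cap, soak off any salt crust in deionized water, and blot dry. Check the glass around the cathode for cracks. If the tip is dull or the silver anode heavily coated, clean it as the manual directs, since some anodes shouldn't be abraded. Fill a new cap with the maker's electrolyte, wearing gloves and eye protection as it is often alkaline, tap out the bubbles, and screw it on slowly.

Connect it to the powered transmitter for at least six hours, preferably overnight. It will drift and read high until polarized, so don't judge it early. Then calibrate in air-saturated water at your running temperature and check the zero in fresh sodium sulfite, about 20 g/L. It should fall below roughly 1 to 2% of the air reading within a few minutes. If it zeroes in sulfite but not under nitrogen, the probe is fine and air is getting into your nitrogen setup. Rinse the sulfite off thoroughly.

If it still reads high, refill it once more in case of a trapped bubble, then remove the cap, dry the inner body and connector, and reconnect it. The raw current should be essentially zero. If it isn't, try another cable, and if the current persists, there is probably a crack or moisture inside, which means a new inner body or probe. If the dry current is zero, suspect a dirty cathode or badly seated membrane. Drift in air alone is often just changing temperature or too little stirring.

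Should you need a replacement, an optical probe needs less upkeep and is better at low oxygen, provided your controller accepts it. Otherwise, store this one with electrolyte in it and its protective cap on, or rinsed, drained and dry for breaks of several months.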